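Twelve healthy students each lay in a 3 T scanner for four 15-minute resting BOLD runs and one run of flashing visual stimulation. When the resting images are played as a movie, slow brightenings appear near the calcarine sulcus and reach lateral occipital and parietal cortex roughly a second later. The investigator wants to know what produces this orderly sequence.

Begin with how a voxel's signal arises. A trigger s reaches voxel v after an arrival time aᵥ and is smoothed by the local vascular response hᵥ:

yᵥ(t) = (hᵥ ∗ s)(t − aᵥ) + noise.

For slow fluctuations, this smoothing acts roughly as a delay dᵥ, so the lag between two voxels is approximately Δa + Δd. Reading the movie as flowing blood assumes that Δd is negligible. Yet arterial arrival differences reach only about 0.5 seconds, while response timing varies by seconds. The sequence therefore most likely reflects slower responses in the later regions.

Two predictions follow. Setting Δa near zero should preserve the pattern. Also, any network signal passing through the same hᵥ should inherit it, so global signal regression, even with voxelwise shifts, will leave delays behind.

To test these predictions, filter the resting runs to 0.01–0.1 Hz and upsample to 0.2 seconds. Find the τ within ±6 seconds that maximizes corr[yᵥ(t+τ), gray matter mean(t)]. Retain peaks above about 0.3, after confirming that cutoff against an autocorrelation-adjusted null for the run length.

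The decisive comparison uses the visual run, ideally a wide-field reversing checkerboard with 6 seconds on and 24 off, because neural latencies there differ by under 0.1 seconds. Compute its lags against the activated region's mean. Next, obtain resting networks by spatial and then temporal independent component analysis, and compute lags against each network's time course. Center all maps, correlate each with the global map over common voxels, and test the Fisher-transformed values across students. Avoid aligning network offsets to the global map, which can inflate agreement.

Positive correlations show that the sequence can arise without travel. They cannot apportion a and d, which probably covary, and veins add real transport delay. Findings differ between laboratories, so run this check before adopting the explanation.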